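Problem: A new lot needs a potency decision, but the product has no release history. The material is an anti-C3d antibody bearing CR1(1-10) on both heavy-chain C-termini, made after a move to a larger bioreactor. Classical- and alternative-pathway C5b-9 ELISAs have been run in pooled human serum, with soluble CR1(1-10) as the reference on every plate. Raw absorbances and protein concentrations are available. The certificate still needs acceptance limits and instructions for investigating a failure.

Solution: Give each pathway its own limits. Counting CR1 units predicts twice the monomer's potency, which suits the classical pathway. Expect about 6 to 12 times in the alternative pathway, probably because one bound unit holds its partner near another clustered C3b. Classical convertases, built on C4b, appear to benefit less. A shared limit around two could reject intact material and release damaged material.

1. Check that the curves reach both plateaus, and extend the dilutions if necessary.
2. For each pathway, calculate R = IC50(monomer) / IC50(fusion) from the same plate, using moles of intact protein. R/2 is the gain per unit. Treat serum dilution identically, and beware of published values extrapolated to undiluted serum.
3. Confirm the geometry. Attachment at both heavy-chain C-termini is the strongest arrangement, while N-terminal fusions are weaker, especially in the classical pathway.
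4. Start with limits of about 4-15 for the alternative pathway and 1-3 for the classical. These are judgments that allow for assay noise.
5. Read the ratios together. An alternative R of 1-3 suggests lost bivalency even when the classical R passes, so look for clipping. If both are low, suspect overestimated concentration or general inactivation. If either is above range, check for degraded reference, concentration error or aggregation.
6. Confirm the pattern by hemolysis.
7. Separate valency from targeting by comparing a single-CR1 fusion with an untargeted bivalent Fc fusion. The parent antibody alone should not inhibit. Measure C3d binding separately, because a high R does not demonstrate targeting.
8. Once you have independent runs of verified lots, replace each provisional range, for example with the mean of log R plus or minus three standard deviations.

The avidity mechanism is inferred, and the expected range comes from one protein family and does not describe lot variation. Measure afresh if the regulator, linker or serum species changes, or if the reference is multivalent.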